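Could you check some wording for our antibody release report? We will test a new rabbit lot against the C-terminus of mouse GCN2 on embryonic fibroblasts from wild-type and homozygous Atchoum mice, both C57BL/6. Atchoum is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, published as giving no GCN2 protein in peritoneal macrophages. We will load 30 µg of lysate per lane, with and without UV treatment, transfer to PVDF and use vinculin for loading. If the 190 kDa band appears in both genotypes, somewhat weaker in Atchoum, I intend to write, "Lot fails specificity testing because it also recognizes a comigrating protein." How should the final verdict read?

We would be rejecting this lot on the understanding that Atchoum fibroblasts contain no GCN2, so let's see how firmly the allele guarantees that. The change is at +6 of a splice donor, leaving both the essential GT and the coding sequence intact. Such changes often weaken a donor without abolishing it, and any correctly spliced message would make normal protein. An in-frame skip or a downstream start could also preserve the C-terminal epitope, with a size change we might miss at 190 kDa.

Against that, we have the absence of protein in macrophages. But that describes one cell type at one detection limit. Use of a weak donor depends on the available splicing factors, which may differ in dividing embryonic fibroblasts, and a sensitive new lot might reveal previously undetectable protein. A somewhat weaker band would require substantial leakiness, so cross-reaction remains credible. Still, a specific antibody detecting residual GCN2 would give exactly the pattern we are proposing to fail.

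Would anything else on the blot separate those explanations? UV mainly changes GCN2 activity, so it won't identify a band detected by an antibody to total protein. The shared C57BL/6 background makes strain differences unlikely. Vinculin should reveal unequal loading, and although large proteins can transfer poorly, that cannot create a band in a true null. What we lack is a sample in which the epitope is certainly absent.

If that pattern appears, write: "Specificity inconclusive. The 190 kDa band is reduced but persists in Atchoum fibroblasts, which may retain GCN2 because this splice-site allele is not established as null in these cells." Hold release until the lot is tested on fibroblasts with a verified deletion removing the epitope. We can be confident this blot alone cannot justify failure, although residual GCN2 remains an unproven risk.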